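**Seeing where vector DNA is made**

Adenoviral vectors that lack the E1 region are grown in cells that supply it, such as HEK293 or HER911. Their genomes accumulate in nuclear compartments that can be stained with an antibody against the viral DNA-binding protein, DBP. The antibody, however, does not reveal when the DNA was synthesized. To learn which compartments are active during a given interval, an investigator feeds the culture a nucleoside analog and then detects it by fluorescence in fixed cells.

The cell line determines which analog to use. The familiar ethynyl nucleoside EdC works in A549 cells but leaves viral DNA near background in HEK293 and HER911, even though replication proceeds. No improvement in detection can recover a label that was never incorporated. In these lines, supply 50 µM 5-vinyl-2′-deoxyuridine (VdU) from 16 to 20 hours after infection. Fix, quench, permeabilize, and immunostain DBP in far-red. Then incubate with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. Intercalation accelerates this probe's reaction, allowing it to reveal VdU where conventional tetrazine dyes fail.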